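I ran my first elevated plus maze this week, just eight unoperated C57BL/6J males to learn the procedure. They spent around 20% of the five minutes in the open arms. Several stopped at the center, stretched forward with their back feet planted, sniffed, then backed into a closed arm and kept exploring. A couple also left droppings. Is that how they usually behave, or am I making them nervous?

That is how they usually behave. Around 20% of the time in the open arms is well within the normal range for C57BL/6J males, and it is a useful baseline because it leaves room to detect a shift in either direction.

Stretching forward with the back feet planted is called a stretched attend posture. It is classic risk assessment, typically seen at the center as the mouse weighs exploring against staying sheltered. A few droppings are also routine, since the maze is meant to be mildly stressful. The fact that they backed off and kept exploring is reassuring. I would only suspect handling or the room if most of them froze for long periods or hardly left one closed arm.

Keep your procedure as it is, and write down the details while they are fresh, especially the light level on the open and closed arms, time of day and how you picked them up. For the real experiment, give them 30 to 60 minutes to settle in the room, start each one in the center facing the same way, stay out of sight, and let the maze dry after cleaning. Use mice that have never been on the maze, because open arm exploration usually falls on a second exposure.

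These eight videos are ideal for settling your scoring rules. Define an entry, commonly all four paws in the arm, and decide whether center time counts in your denominator. Score percent open time and percent open entries, with closed arm entries as your activity measure, and count those stretches too, as they can pick up effects that arm time misses. The spread among these mice will also give you a rough guide to group size, which often comes out at 10 to 15.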